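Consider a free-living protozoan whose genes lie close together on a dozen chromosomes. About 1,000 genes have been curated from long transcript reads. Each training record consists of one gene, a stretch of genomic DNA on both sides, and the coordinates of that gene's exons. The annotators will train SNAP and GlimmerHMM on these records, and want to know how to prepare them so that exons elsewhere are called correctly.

With N records and flanks of length L, about 2NL bases are presented as lying outside genes. Raising L from 250 to 1,000 therefore quadruples the material available for the intergenic model without adding one exon.

Candidate exons compete against that model, so changing L can change which exons are called. Longer flanks might alter its composition or introduce unmarked coding DNA, though neither cause is established. Since programs build their models differently, each needs its own L. SNAP can lose up to about ten exon points with long flanks, rivaling the effect of gene number, whereas GlimmerHMM tends to change little.

This reasoning cannot supply the optimum, so measure it. Hold the training genes fixed, excluding tuning genes and a test chromosome. Train each program at L = 250, 500 and 1,000, with coordinates recalculated, and predict the tuning chromosomes. Inside the tuning genes' start-to-stop spans, count reference exons R, predicted exons P and exact matches C. Choose each program's L from sensitivity C/R and specificity C/P. Check its stability by resampling the training genes, then evaluate the test chromosome once.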